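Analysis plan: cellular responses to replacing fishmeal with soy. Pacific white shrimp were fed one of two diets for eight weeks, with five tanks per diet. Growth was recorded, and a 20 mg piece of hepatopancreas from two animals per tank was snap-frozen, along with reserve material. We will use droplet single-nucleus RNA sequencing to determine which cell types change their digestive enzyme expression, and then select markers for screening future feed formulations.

**Governing decision.** Every comparison depends on recovering intact nuclei, so extraction will include neither detergent nor a lysis incubation. Thawing in buffer is enough to release nuclei from this tissue. Conventional mincing in 0.03% Tween-20 would attack them once exposed and could leave nothing worth sequencing, even with enzyme inhibitors present.

**Solutions.** The stock will contain 146 mM NaCl, 10 mM Tris-HCl (pH 7.5), 1 mM CaCl₂ and 21 mM MgCl₂. Mincing buffer will comprise 2 mL stock, 1.86 mL nuclease-free water and 20 µL of 2% BSA. Wash will be half-strength stock with 40 U/mL RNase inhibitor.

**Extraction.** Diets will be balanced across processing days.

1. Transfer tissue from dry ice to 1 mL of mincing buffer on ice while it is still frozen.
2. Chop with spring scissors for 60 seconds.
3. Triturate with a P1000 and then a P200, for 30 seconds apiece.
4. Remove channel-blocking debris with a 40 µm strainer followed by a 20 µm strainer.
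5. Flush the well and strainers with 1 mL of mincing buffer, and add 3 mL of wash.
6. Centrifuge at 4°C and 500 g for five minutes.
7. Take up the pellet in 400 µL of wash.

**Pilot.** Support for this procedure is qualitative, and its settings have not been shown to be optimal. Reserve tissue must therefore first give free, smooth nuclei with little debris on staining. Rupture will prompt gentler handling, and swelling will prompt a comparison with full-strength salts. Poor yield may reflect destruction, so disruption will increase only if nuclei are seen within cells or fragments.

**Diet comparison.** After clustering and annotation, counts will be summed by cell type and tank, with tank as the replicate. Digestive enzyme genes that differ between diets at a 5% false discovery rate will be ranked as candidate markers by effect size and cell-type specificity.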